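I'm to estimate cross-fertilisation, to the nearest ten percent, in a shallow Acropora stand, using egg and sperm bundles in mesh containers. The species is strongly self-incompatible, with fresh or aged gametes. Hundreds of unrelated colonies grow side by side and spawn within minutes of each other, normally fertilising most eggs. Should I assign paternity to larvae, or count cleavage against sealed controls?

Counting would assign a whole total to one source, which is risky when a hidden contributor could rival it. In dye-labelled preparations of virus-like particles, stray vesicles can carry nearly all the signal.

My stray contributor would be selfing, which can explain an entire low count despite clean controls. For that, though, eggs must accept their parent's sperm, and outside sperm must contribute little. Here the barrier is strong and lasting, and compatible sperm will be plentiful. A rare selfed embryo won't matter at the precision I need.

I'll count cleavage at three hours, subtract each colony's sealed control, and report the difference as cross-fertilisation.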